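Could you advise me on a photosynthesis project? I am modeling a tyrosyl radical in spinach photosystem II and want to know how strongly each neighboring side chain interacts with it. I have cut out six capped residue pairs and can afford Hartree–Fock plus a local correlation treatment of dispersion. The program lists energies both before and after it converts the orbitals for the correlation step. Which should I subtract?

Subtract the earlier, unrestricted Hartree–Fock (UHF) energies. In HFLD, only dispersion needs the converted, quasi-restricted orbitals (QROs). Reusing their energies brings no general gain, since UHF is typically as accurate or better, whatever its troubles in MP2.

For each pair, calculate the counterpoise-corrected E_UHF(pair) − ΣE_UHF(residues), then add the QRO dispersion energy.

Do inspect ⟨S²⟩ for each pair and the radical alone, as tyrosyl can be strongly contaminated. If it exceeds 0.75 by roughly 0.2, an uncalibrated warning level, also compute QRO and restricted open-shell totals and compare against DLPNO-CCSD(T).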